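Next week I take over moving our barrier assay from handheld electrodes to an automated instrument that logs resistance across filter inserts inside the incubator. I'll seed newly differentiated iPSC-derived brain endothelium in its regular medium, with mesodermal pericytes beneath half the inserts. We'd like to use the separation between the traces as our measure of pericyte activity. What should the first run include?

It needs inserts plated with ROCK inhibitor. On any instrument, omitting it leaves fresh monocultures with about half the peak resistance. Pericytes close that gap but don't measurably lift treated cells. I'll seed one pool with and without 10 µM Y-27632, wash it out at 24 hours, put half of each set over pericytes, and log for a week. If the treated traces separate, I'll count the gain as extra tightening. If only the untreated traces do, I'll call it plating-dependent and make treated monocultures our baseline.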